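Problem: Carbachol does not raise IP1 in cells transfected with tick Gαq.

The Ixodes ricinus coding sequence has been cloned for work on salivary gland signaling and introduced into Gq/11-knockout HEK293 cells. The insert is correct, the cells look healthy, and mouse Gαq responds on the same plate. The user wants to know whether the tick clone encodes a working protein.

Repeat the transfection with RIC-8A and M3 receptor plasmids added together. A 10 cm dish of 2.8 million cells takes 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg empty vector and 24 µg polyethylenimine.

Do not work through these remedies in turn. A nematode Gαq can remain silent with either and respond with the pair, possibly because folding and receptor coupling are both limiting. Mouse Gαq needs neither, so its signal only shows that the assay works.

For ticks this is a starting point, and experience varies among laboratories. Verify it as follows:

1. Run tick Gαq with neither addition, each separately and both, pairing every mix with a version lacking Gαq.
2. At 48 hours, stimulate for 40 minutes at 37 °C in LiCl buffer, using a carbachol series reaching 100 µM.
3. Subtract unstimulated IP1. Accept a mix whose response climbs with dose and beats its control across three independent transfections.

If nothing responds, examine expression and localization before declaring the clone inactive.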